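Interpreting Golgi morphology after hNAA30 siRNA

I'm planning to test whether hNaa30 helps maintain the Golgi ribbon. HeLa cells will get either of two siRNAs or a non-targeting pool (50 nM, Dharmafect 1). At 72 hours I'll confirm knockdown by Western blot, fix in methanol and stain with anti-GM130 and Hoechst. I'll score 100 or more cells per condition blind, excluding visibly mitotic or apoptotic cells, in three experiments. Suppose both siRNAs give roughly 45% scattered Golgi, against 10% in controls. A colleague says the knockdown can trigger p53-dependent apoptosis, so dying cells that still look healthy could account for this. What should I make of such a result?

Your colleague's mechanism is real, since caspases cleave Golgi structural proteins and fragment the ribbon. The question is whether it could supply an extra 35 percentage points after you have excluded visibly apoptotic cells. About a third of your normal-looking cells would have to be caught between Golgi breakdown and nuclear condensation. That interval is usually short, roughly an hour or a few, and cells enter it asynchronously. Keeping so many in it would imply massive ongoing death, with depleted coverslips and abundant floating cells. HeLa's p53 response is also blunted by HPV E6, though not abolished. Some apoptosis is plausible, but it is unlikely to explain most of the scattering.

I also considered whether the handling could scatter the Golgi. Cationic lipid and 50 nM siRNA can stress cells, but your control receives both and sits at 10%, while two different sequences agreeing makes an off-target effect unlikely. Methanol extracts lipids and shrinks cells, but it preserves the GM130 pattern well, and it would have to disrupt knockdown cells selectively to produce this difference. The antibodies and Hoechst arrive after fixation, so they cannot provoke a cellular response.

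Methanol and washing can also dislodge rounded, dying cells, making the coverslip look healthier than the culture was. That removes apoptotic cells from your score rather than adding them, but it means you should judge overall death by looking at the live wells before fixation.

With knockdown confirmed, I would take 45% versus 10% as good evidence that hNaa30 is needed to maintain a normal Golgi ribbon in HeLa cells, although it doesn't establish a direct action or identify the substrate. A cleaved caspase-3 co-stain would answer your colleague directly, and I would expect most cells with scattered Golgi to be negative.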